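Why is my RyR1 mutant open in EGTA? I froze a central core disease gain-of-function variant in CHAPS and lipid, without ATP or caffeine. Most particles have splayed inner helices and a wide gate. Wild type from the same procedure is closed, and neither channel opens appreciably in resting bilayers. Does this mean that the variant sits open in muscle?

That does not follow. Your preparation can itself favor opening, enough to tip a sensitized mutant while leaving wild type closed. CHAPS is the likely cause, though that is unproven. Resting recordings conceal sensitization because both channels barely open, so repeat them with 2 mM ATP at 40 nM free calcium. Check that the mutant ranks higher there too, without expecting matching numbers. If it does, and detergent, buffer, grid support and processing were identical, report that it opens more readily than wild type. Do not present its particle fraction as an open probability in muscle.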